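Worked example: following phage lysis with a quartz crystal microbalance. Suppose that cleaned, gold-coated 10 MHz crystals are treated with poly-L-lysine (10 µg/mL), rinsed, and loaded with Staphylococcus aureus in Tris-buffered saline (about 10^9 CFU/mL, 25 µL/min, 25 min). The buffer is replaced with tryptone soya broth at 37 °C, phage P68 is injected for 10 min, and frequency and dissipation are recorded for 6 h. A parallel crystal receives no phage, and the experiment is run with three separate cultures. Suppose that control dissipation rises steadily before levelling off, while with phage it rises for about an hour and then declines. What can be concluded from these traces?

Both crystals share the coating, cell loading, broth and temperature, so the question is whether any of those could make the traces diverge. Poly-L-lysine can damage bacterial membranes, and its effect would not simply cancel, because phage need active hosts. To undermine your reading, though, it would have to disable most of the attached cells. You use a dilute coating and rinse away free polymer, and S. aureus has a thick wall between its membrane and the surface. More tellingly, the control rises steadily in broth, as a growing population should. Some initial injury could alter the amplitude, but it would not explain a delayed decline on only the phage crystal.

The other difference is the injection itself. A change in liquid composition or flow could shift dissipation or dislodge cells, but that should appear during the injection or its washout. An hour of continued rise followed by a sustained fall fits adsorption, intracellular multiplication and lysis much better. Giving the control an injection of phage-free carrier would tidy up this small point.

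You can conclude that the attached bacteria grow and that P68 lyses them, with loss overtaking growth after about an hour. Dissipation reports the mechanical coupling of material close to the surface, so the decline includes release of lysed material and does not convert directly into a percentage killed. Likewise, the turning point only approximates the onset of lysis, and the control plateau may mean that the sensed surface is full while growth continues above it.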